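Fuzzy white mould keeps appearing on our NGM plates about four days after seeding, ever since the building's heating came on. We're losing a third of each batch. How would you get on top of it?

The heating is probably blowing spores onto open plates, so pour, seed and dry them in a hood or away from vents. Bag mouldy plates unopened, clean benches, boxes and incubators with 10% bleach, rinse, and store new plates inverted in closed boxes once the condensation has gone.

Start fresh OP50 too, as contaminated culture is the next suspect. To find the source, incubate five unopened plates, five seeded with the old culture in a hood and five exposed on the bench for 30 minutes. Mould within a week implicates pouring, culture or room air, respectively. If it's the air, ask facilities to check the filters.

Rescue stocks by picking worms through two clean plates, since chunking carries spores along. If mould persists, add nystatin to the cooled agar before pouring.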